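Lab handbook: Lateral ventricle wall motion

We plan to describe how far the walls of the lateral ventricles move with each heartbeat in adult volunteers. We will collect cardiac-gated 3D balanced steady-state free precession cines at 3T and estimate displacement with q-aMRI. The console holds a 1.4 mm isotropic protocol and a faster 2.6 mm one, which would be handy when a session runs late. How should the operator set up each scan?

1. Select 1.4 mm isotropic for every volunteer. On these brain images, q-aMRI gives visually consistent motion fields from 1.2 to 1.8 mm, while coarser voxels give larger displacements.

2. Keep that setting when time is short. You might expect 2.6 mm voxels to average the movement down, but a hurried session would instead make the volunteer appear to pulsate more strongly. The likely reason is that tissue and fluid share voxels, producing brightness changes that the algorithm reads as movement.

3. Process every cine with identical settings, so that differences in processing do not enter the comparison.

4. Check the acquired voxel size before adding a scan to the dataset, and leave out any at 2.6 mm. They still read higher after padding to a common matrix and smoothing over the same physical distance, and there is no correction factor to apply.

5. Report wall motion as apparent displacement in millimetres, because consistency does not establish accuracy.

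6. If the 1.4 mm scan will not fit in the slot, rebook the volunteer.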